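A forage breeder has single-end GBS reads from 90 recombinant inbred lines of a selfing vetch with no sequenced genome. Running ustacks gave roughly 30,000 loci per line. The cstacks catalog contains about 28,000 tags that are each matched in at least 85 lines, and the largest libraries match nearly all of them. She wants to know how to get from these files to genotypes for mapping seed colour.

A hasty decision to rebuild this catalog would treat it as depleted when it is nearly complete. We can see why by following the tags from their source.

Restriction enzymes cut related genomes at mostly the same sites. With adequate coverage, a locus assembled in one line should therefore appear in most others. If each line has L loci and a fraction f is widely shared, a faithful merge should yield about f × L widely shared tags.

Sometimes cstacks falls far below this expectation without warning, particularly in deep libraries. Accumulated errors may make loci look repetitive, although that is unproven. The remedy then is to pool sample-labelled consensuses, cluster them with `ustacks -m 1`, filter by presence, and collapse tags at least 98% identical so that alleles cannot attract reads separately.

Here, however, widely shared tags divided by loci per line is 28,000/30,000, or over nine tenths, and the deepest libraries have kept them. Another merge has little to recover. Nor is allele splitting widespread, because each parental allele entered separately would occur in only about half the lines.

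She should therefore continue normally:

1. Keep the cstacks catalog and export the consensus sequences of its shared tags.
2. Index those sequences and align each line's trimmed reads with Bowtie 2.
3. Call SNPs with GATK, requiring about eight reads per genotype so that residual heterozygotes can be recognised.
4. Remove markers with excessive missing data or heterozygosity. In inbred lines, widespread heterozygosity suggests merged paralogs.
5. Check that the parental alleles segregate near 1:1, build the linkage map, and test for association with seed colour.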